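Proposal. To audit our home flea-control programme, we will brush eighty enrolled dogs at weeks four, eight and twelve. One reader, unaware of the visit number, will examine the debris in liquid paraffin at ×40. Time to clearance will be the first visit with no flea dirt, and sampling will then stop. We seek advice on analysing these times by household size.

Review. The endpoint is the disappearance of something that dwindles gradually. As objects become rare, a visual search starts returning blanks before they are gone, probably because the last few are hidden in plain sight among debris.

Dogs with residual flea dirt will thus be declared clear early and never resampled. The programme will look faster than it is, and no analysis can recover those visits.

Interval-censored survival analysis is suitable, but redefine clearance first. Wet paper finds traces in dog brushings more often than microscopy does. Halve each sample before adding liquid, retaining the slide for one half. Spread the other, without bloody crusts, on white blotting paper with three drops of water. Let it dry for ten minutes, dislodge the debris and inspect for reddish halos. Keep sampling until both halves are negative.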